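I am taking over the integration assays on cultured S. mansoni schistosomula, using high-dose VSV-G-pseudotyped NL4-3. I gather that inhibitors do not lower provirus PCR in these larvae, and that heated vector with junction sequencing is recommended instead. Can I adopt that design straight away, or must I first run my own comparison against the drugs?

Intact schistosomula keep their provirus signal under AZT, nevirapine and 118-D-24, even though sequencing shows integration without drugs. The cause is unsettled, but the replacement needs no drug delivery and is workable in exactly my system, so it is my best bet.

I will compare cDNA at 24–48 hours from matched doses of DNase-treated vector, one heated at 65°C for two hours. Since heating can block entry too, I also need sequenced junctions where the long terminal repeat's final CA meets host DNA. I will switch now and require both results.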